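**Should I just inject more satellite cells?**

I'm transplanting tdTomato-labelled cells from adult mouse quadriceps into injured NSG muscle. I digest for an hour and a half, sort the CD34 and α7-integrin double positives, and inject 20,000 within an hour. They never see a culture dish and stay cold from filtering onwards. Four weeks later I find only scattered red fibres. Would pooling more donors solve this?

Before using more animals, change what happens ahead of the filter. Dissociation turns on p38 and JNK, which drive satellite cells towards early activation and death. Neither skipping culture nor cooling afterwards undoes that, and pooling just gives you more stressed cells.

Use SB202190 at 10 µM together with SP600125 at 2.5 µM, diluted on the day. Put them in your enzyme mix and your holding, lysis, antibody, sort and collection buffers. Use a tenth of those concentrations in the dissection dish and washes.

Also cut the digest to two 20-minute rounds at 37 °C. Between rounds, let the chunks sink, pipette the supernatant into ice-cold HBSS/BSA containing both drugs, and replace the enzyme mix. Combine everything before filtering.

Try splitting your next harvest, giving half only DMSO. The treated half should have higher viability, brighter CD34 and more cells per gram. Don't judge by Fos, which is induced regardless. Support for better engraftment is still slim, so inject equal live cell numbers from each half and see for yourself.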